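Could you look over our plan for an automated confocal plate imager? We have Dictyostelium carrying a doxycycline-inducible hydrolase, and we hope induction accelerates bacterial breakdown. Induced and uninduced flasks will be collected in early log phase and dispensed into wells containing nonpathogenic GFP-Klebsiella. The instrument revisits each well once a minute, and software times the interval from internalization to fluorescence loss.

Change the flask cultures before filling any plates. Early-log amoebae will extinguish most bacteria within three to five visits, making further acceleration hard to resolve. Growth to 2–5 × 10⁶/mL can lengthen that interval severalfold.

Run an uninduced density series to check that your strain responds, then lock in the lowest density producing a median near 17 minutes with motility and uptake preserved. Seed induced and uninduced flasks to reach it together, and count both at collection. If induction retards growth, the sparser flask could mimic improved killing. Your answer may not carry over to early-log cells.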